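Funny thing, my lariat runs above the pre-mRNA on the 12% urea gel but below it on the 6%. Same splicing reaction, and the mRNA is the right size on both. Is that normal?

Yes, that's completely normal, and it's a classic way of identifying a lariat. Linear RNAs snake through the gel according to length, whereas a lariat has a covalently closed loop that urea can't open. The tighter pores of a 12% gel slow that loop disproportionately, so it runs above even the longer pre-mRNA. At 6%, shape matters less and it drops below. Your mRNA is linear, so it runs at the right size on both.

Just use whichever percentage best separates the bands you need. The 12% is handy for lifting lariats clear of degradation products, while the 6% generally resolves longer linear species better. If you try something in between, the lariat may land on top of the pre-mRNA. Keep the acrylamide to bis ratio and running conditions consistent, and don't estimate lariat size from a linear ladder.

You may also see two shifting bands, since both the excised intron and the lariat intermediate behave this way. The intermediate still carries exon 2, so it normally runs more slowly, and it appears earlier in a time course, alongside free exon 1. If you ever need formal confirmation, treat the purified RNA with the debranching enzyme Dbr1, and it should run at its true linear length on both gels.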